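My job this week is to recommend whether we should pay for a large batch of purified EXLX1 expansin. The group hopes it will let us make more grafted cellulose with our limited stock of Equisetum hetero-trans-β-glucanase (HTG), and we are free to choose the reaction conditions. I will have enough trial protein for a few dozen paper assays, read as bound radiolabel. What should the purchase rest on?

If I test only at HTG's optimum of 5.5, I could reject a useful protein. EXLX1's stimulation in vitro is insignificant there, moderate at 6–6.8 and largest at 4.5. I'll therefore run pH 4.5, 5.5, 6.0 and 6.8 in triplicate, each with and without 0.013 mg/mL expansin, keeping product formation linear. I need blank-corrected differences beside the ratios, because a big ratio over a weak baseline may mean little product. I'll recommend buying if the best yield with expansin exceeds the best without it by enough to cover the cost.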